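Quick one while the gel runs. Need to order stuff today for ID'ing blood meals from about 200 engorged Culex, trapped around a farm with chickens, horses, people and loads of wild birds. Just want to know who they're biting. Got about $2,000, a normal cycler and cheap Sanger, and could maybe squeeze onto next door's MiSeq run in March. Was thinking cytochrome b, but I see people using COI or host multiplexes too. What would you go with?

I'd go with cytochrome b and Sanger. Most meals will be from one host, and sequencing will name the wild birds that a multiplex would miss. Allowing roughly $3 per extraction, $1 for PCR and cleanup, and $4 for one read, you'd spend about $1,600, leaving some for repeats.

- Order published vertebrate blood meal primers covering both birds and mammals, plus a vertebrate COI set for failures or ambiguous matches.
- Get extraction supplies, hot-start master mix and enzymatic cleanup, with enough PCR reagents for 300 reactions.
- Extract abdomens only, and start with 2 µl in a 25 µl reaction for 35 cycles at the published annealing temperature.
- Pilot 16 specimens alongside chicken and horse DNA, an unfed mosquito and an extraction blank.

Keep the mosquitoes frozen and start with the fullest, reddest ones, since success drops sharply after about 36 hours of digestion. Confirm human hits with the second marker and check the blanks, as handling contamination can look like a real meal.

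COI is just as good a first choice if it covers your local birds better in the databases. A multiplex only wins if you care solely about chickens, horses and people. Save extracts giving double peaks for the MiSeq in March, which is worthwhile if mixed meals prove common.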